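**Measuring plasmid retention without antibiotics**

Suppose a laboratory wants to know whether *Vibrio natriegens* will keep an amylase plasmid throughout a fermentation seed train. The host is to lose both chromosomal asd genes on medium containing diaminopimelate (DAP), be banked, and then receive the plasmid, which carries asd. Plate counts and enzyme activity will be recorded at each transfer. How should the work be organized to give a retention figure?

The figure depends on a host that this route may never supply. In *V. natriegens*, either asd gene can be deleted alone, but deleting the remaining one yields no mutants on 0.25 g/L DAP. The evidence is limited to one strain background, and the cause is unknown.

Test the route before scheduling fermentations:

1. Delete one asd gene. This mutant grows unsupplemented, so it tells you nothing about feeding.
2. Introduce an asd plasmid into one culture and empty vector into another. The plasmid copy must lack the homology arms and any guide target.
3. Attempt the second deletion in both together, giving the empty-vector culture DAP, lysine, threonine and methionine.
4. Identify chromosomal deletions by diagnostic PCR.

If the fed culture gives DAP-dependent mutants, a plasmid-free host can be banked. If only the complemented culture gives mutants, measure retention in those. If neither does, examine the editing and asd expression.

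Supplying the gene first is ordinary practice for essential genes, although its success here is not established. Unless feeding passes the test, try building the host with the amylase plasmid already inside.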